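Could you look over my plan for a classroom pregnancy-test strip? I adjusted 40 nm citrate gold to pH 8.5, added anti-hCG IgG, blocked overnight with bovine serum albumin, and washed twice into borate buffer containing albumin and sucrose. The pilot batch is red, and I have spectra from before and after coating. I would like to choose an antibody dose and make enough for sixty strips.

Titrate the antibody first, and keep your passive adsorption procedure. Add increasing amounts of IgG to equal portions of gold, incubate, and challenge with salt before blocking. Choose a dose slightly above the lowest one that stays red.

I would change the attachment chemistry if you were backfilling overnight with excess PEG-thiol. That treatment, followed by washing, can leave adsorbed antibody undetectable, even when it was added first and below saturation. A sulfur-terminated PEG linker then preserves around half the input. Reports of that loss are mixed, so anyone using such a backfill should compare linked and unlinked antibody. Your blocker is albumin, however, and there is no excess thiol reagent competing for the gold. You have no need for a linker.

Coat the larger batch at your chosen dose, then block and wash as before. Confirm that the absorbance peak has not broadened, and match the optical density to your pilot. Finally, run strips with and without hCG. If only the positive sample produces a test line, assemble the rest.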